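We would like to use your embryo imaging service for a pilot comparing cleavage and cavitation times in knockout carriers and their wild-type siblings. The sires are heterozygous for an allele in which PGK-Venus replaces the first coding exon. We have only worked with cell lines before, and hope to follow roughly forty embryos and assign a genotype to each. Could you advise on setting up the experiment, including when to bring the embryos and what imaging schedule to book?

I would image the embryos individually from the zygote stage, then genotype each by PCR at the end. Unlike in a cell line, Venus may not identify carriers reliably: a paternal reporter needs the embryo's own transcription, and even with its own PGK promoter it can stay dim until the host gene turns on strongly, which may be at the blastocyst stage or later. A dark embryo is therefore not necessarily wild type.

- Cross your sires to wild-type females, which should give half heterozygotes and half wild types. Studying homozygotes would require carrier females too. Three or four superovulated females usually supply forty zygotes, given 5 IU PMSG and then 5 IU hCG 46 to 48 hours later, just before mating.
- Bring the embryos on the morning of the plug (E0.5), about 20 to 22 hours after hCG, with cumulus removed, in M2 at 37°C. Collection at E1.5 is more forgiving, but misses the first cleavage.
- Book four continuous days, through E4.5, with a fifth in reserve. Use one embryo per numbered microwell, in KSOM with amino acids under oil, equilibrated overnight at 37°C in 5% CO2 and ideally 5% oxygen.
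- Request brightfield images every 10 minutes at five to seven focal planes. Take a Venus image only at the end, which limits light damage, and include a few embryos from a wild-type sire to define background. To judge whether Venus is likely to show by then, look up when the embryo first transcribes your gene strongly, ignoring maternal RNA. This is only a guide, so check Venus against the PCR results before relying on it in the full study.
- Afterwards, wash each embryo and lyse it in about 10 µl of proteinase K buffer, keeping its well number. Include arrested embryos, since omitting them could hide a phenotype. Test the PCR, nested if necessary, on spare single blastocysts beforehand.

Score divisions and first cavity appearance blind to genotype, timing them from pronuclear breakdown or first cleavage because fertilisation times vary. Twenty per group will reveal only fairly large differences, but will let you size the full study. If possible, split them over two runs with different sires, and record each embryo's mother.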